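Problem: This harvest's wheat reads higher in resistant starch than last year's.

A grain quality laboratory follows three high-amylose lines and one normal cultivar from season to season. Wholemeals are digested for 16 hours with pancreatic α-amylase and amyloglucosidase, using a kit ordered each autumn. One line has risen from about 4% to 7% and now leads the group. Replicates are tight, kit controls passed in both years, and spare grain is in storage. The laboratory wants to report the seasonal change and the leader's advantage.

Check first: Find out whether the α-amylase lot changed. That alone can double the reading for a wheat wholemeal, even at the same labelled activity. Kit controls and purified starch barely move, and replicates share the shift, so the usual checks miss it. Because flours shift by different amounts, even a side-by-side ratio can depend on the lot.

Remedy:

1. Record the lot on the enzyme bottle itself, and reserve enough for the whole comparison. Treat results from unknown lots as not directly comparable.
2. Mill both harvests identically and assay them together with one lot, using at least three biological replicates and a dry-weight basis. This is the essential test of the seasonal rise.
3. Include stored aliquots of normal and high-amylose reference wholemeals in every run, alongside the kit controls.
4. Before quoting a fold difference, repeat the comparison with a second lot. If the lots disagree, report each separately and claim only what both support.
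5. Before any future switch, test both lots on identical flours over several runs, keeping other reagents the same. For each flour and run, calculate d = ln(new-lot result / old-lot result). The lot factor is exp(mean d), with confidence limits exp(mean d ± t × s/√n), where s is the standard deviation of d across n runs and t has n − 1 degrees of freedom.
6. Apply a common correction only if the factors agree across flours. If they differ, or the old lot is gone, reassay retained samples together.
7. To investigate a discrepancy, test starch purified from the same grain with both lots. Agreement for starch but not wholemeal points to the flour matrix. Do not substitute the starch value for the flour value.

Limits: The evidence is thin, especially for purified starch, and the mechanism is unproven. It does not establish how often lots differ, how large the shift can become, or which lot is accurate.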